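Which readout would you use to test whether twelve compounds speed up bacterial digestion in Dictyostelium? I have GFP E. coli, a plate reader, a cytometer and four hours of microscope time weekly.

I'd use a pulse-chase on the cytometer, then spend the microscope hours confirming the best two or three compounds. Flow handles twelve easily and lets you gate on live amoebae.

Feed washed GFP E. coli at about 20 to 50 per cell for 10 minutes at 22°C, then wash twice in cold phosphate buffer, spinning at 300 to 500 g. Split into warm buffer containing the compounds, so they cannot affect uptake. Sample onto ice at 0, 5, 10, 20, 40 and 60 minutes and read promptly. Compare half-times of background-subtracted GFP loss across three days, starting at 10 µM with DMSO at 0.1%.

- Pilot the vehicle alone first. If most signal is gone by 5 minutes, a speed-up will be hard to see, so shorten the pulse, use a tougher bacterium or try amoebae grown to 2 to 5 million cells/ml. Dense growth can slow destruction of Klebsiella, but check that it does for E. coli, and keep harvest density fixed.
- Include unfed cells with each compound for autofluorescence, and a chase on ice as a no-digestion control.
- Add a 30 to 60 minute pretreatment if compounds may act slowly, normalising to time zero.

GFP also fades with acidification, so confirm hits by colony counts for killing or bacterial protein loss on a western for digestion. On the microscope, film every 30 seconds and time about 50 bacteria per condition from engulfment.

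The plate reader is better for larger screens or rough dose ranging, but it mixes uptake with digestion.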